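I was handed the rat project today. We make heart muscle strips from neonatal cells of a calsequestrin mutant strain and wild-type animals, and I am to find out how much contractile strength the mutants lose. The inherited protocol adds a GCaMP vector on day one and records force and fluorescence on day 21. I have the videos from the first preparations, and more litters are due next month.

Those strips spend three weeks making an extra calcium-binding protein. It might ease the mutants' calcium trouble while costing normal cells some force, so I cannot assume it cancels. I know of no evidence for this strain either way.

I'll divide each new preparation, in both genotypes, among no vector, empty vector and GCaMP. My answer will be the percentage force loss without vector. Comparing absolute forces between the other two groups will show whether the sensor helps mutants, harms controls or both. The existing videos only describe strips expressing GCaMP.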